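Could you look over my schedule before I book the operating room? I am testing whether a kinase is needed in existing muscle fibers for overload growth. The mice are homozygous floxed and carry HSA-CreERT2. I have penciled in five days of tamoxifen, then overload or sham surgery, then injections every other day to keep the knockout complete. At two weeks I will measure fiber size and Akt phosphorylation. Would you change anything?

Drop the postoperative injections. Overload activates satellite cells, whose differentiating progeny switch on HSA and may lose your kinase before fusing. Their failure could look like a fiber defect.

Inject on days −18 to −14, operate on day 0, and give nothing further. Confirm deletion in unoperated muscle, then use in situ hybridization to measure what fusion restores. Substantial re-expression makes a negative result inconclusive.

The evidence is limited and labs disagree, so test sorted myogenic cells, including differentiating ones, on days 3–7. Tamoxifen-dependent recombination calls for a longer washout.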